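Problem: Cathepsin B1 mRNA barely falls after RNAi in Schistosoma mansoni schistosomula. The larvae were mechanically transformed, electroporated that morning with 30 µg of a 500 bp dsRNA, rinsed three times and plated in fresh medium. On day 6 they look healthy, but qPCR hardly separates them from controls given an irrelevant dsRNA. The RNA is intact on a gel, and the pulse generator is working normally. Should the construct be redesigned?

Newly transformed schistosomula are silenced mainly by the long dsRNA that stays in their medium, probably because they start swallowing it almost at once. Rinsing removes that supply. After a pulse and a wash, expect to lose only 0–15% of a gut transcript such as cathepsin B1, or about half of a tegument transcript. Soaking alone usually removes over 75% of either.

Remedy: Keep the construct for now and change the delivery.

1. Omit the pulse and the rinses that follow it.
2. Culture about 400 fresh larvae for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Extra dsRNA is unlikely to help, and exceeding 90 µg/ml risks toxicity.
3. Repeat the qPCR with primers outside the dsRNA region, since leftover template DNA can hide silencing.

Confirmation: This advice rests on a few genes in one laboratory, and results elsewhere are mixed. Run your old procedure beside the soak, each with its own irrelevant-dsRNA control, before blaming the construct.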